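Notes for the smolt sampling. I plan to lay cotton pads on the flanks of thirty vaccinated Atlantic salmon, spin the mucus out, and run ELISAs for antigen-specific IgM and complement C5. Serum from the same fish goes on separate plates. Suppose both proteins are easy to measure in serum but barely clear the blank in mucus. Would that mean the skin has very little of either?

Ordinarily I would trust readings collected identically from every fish, but identical pads can make every reading falsely low. In salmon skin mucus, cotton lowers both signals, probably by retaining protein. That result could not tell me the skin has little of either.

Swapping everything to one other material won't settle it. Medical wipes lower C5 with no detectable loss of specific IgM, while gauze lowers IgM with no clear loss of C5.

I need to scrape several mucus samples, weak and strong, and split each into 300 µL aliquots. I'll spin them in filter tubes containing wipe, gauze or nothing, then read matched aliquots on one plate against a dilution curve. For each protein, percentage recovery is 100 × concentration with absorbent / concentration without.

I'll start with wipes for IgM and gauze for C5. Tube recovery doesn't guarantee recovery from skin, so I'll also compare gauze with wipes on matching, opposite flanks. The cotton goes, and each protein gets a material with high, consistent recovery, a fixed site and its own filtrate.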